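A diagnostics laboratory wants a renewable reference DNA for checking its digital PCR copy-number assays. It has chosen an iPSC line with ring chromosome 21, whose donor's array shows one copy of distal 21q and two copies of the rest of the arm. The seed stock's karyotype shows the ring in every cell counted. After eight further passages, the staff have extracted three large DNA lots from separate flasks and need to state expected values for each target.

The detail that matters is that a ring chromosome went through eight passages between characterization and extraction. Whenever a ring replicates, sister chromatid exchange can join or interlock its copies. Separating them may delete segments, duplicate them or eliminate the ring. Even a fresh karyotype could not certify these lots, because a ring that has lost much of its content is still scored as a ring.

Each lot is an average over its own flask's cells, so each needs its own measurement.

1. Run an aliquot of every finished lot on a copy-number array with SNP probes, and align the results with the donor profile.
2. Derive the lot average. Signal relative to a diploid reference is C/2, so a log2 ratio L gives C = 2 × 2^L. Use regions of known copy number to determine noise and compression.
3. Derive the mixture. If a proportion f of cells has one copy and the rest have two, C = 2 − f. A target lost from 30 percent of cells thus has 1.7 copies, and certifying it as two would make an accurate assay look faulty.
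4. Assign one or two copies only to segments that fit within noise. Exclude intermediate segments or report continuous estimates, and list gains separately.
5. Examine the genotypes. Ring loss followed by duplication of the normal homologue gives two copies and chromosome-wide homozygosity, which removes the intended one-copy control. Inspect other chromosomes as well, since trisomy 12 or 17 would distort a PCR reference locus located there.
6. Review the metaphase counts. Marker chromosomes point to fragmentation, but finding none does not clear a lot. Where results conflict, the lot's array takes precedence.

Some rings last for dozens of passages, but there is too little evidence to set a safe expansion limit. Start future lots from early stocks and measure each one again.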